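Add the calcium chelator BAPTA-AM to macrophages, and the galectin-8 dots that flag damaged phagosomes vanish. Have you prevented the damage? No, you have prevented the marker protein from arriving, and the membranes are at least as torn as before.

Now give anti-androgens to hormone-starved prostate cancer cells. The viability dye resazurin can glow more strongly with no extra cells, seemingly because each processes more of it. Twice, a drug has moved the indicator independently of what it indicates.

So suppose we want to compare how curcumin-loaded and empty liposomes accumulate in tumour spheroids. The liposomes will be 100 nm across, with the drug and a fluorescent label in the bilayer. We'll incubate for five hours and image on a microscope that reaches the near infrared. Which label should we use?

Again the drug can get at the indicator, this time by plain proximity, so brightness might change while amount doesn't. Our label is the galectin or resazurin, and if curcumin suppresses it, we'll wrongly announce poor delivery.

You'll want to pick something far from curcumin's blue absorption. That isn't enough. In perfluorocarbon nanoemulsions, curcumin dims far-red DiD yet essentially spares its near twin DiR, and we don't know why. For liposomes, that's grounds for a check, and unlike our first two cases, it needs no cells. Starting with DiR, make loaded and empty preparations identically, read serial dilutions at fixed gain, and take a label that is equally bright in both, within batch variation.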